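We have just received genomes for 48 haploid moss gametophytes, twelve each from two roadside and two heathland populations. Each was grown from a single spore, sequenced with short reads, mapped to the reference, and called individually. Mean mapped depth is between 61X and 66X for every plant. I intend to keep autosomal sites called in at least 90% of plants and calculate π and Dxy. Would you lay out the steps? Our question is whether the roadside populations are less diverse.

Your plan is reasonable. Comparisons like this go wrong when some genomes are much shallower than others. Those genomes look too close to the reference, and a strict shared-site rule can hide the trend by stripping out variation. Your plants all lie between 61X and 66X, so they are deep and effectively equal. Keep all 48, with no depth cutoff, matched subsets, or correction.

1. Apply ordinary quality masks to each plant. Exclude reads with mapping quality under 20, consensus calls under about 30, and bases within 5 bp of an indel. Mask heterozygous calls too, since in a haploid they usually signal mismapping or error.

2. Look for clones and close relatives. Keep one member of any identical set, and mask long tracts shared by relatives in all but one of them.

3. Apply your 90% rule to variant and invariant sites alike. As with any site filter, compare π at a looser setting, and relax the rule if it is lowering the per-site value.

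4. For every pair of plants, count the differences and divide by the retained sites called in both. Invariant sites belong in that denominator, and missing calls must never be counted as matches.

5. Average these distances within each population to get π, and across each pair of populations to get Dxy. Do this by chromosome as well as overall.

6. If you find admixed tracts or inversions, recalculate without the affected tracts or chromosomes and give both versions.

7. Obtain confidence intervals by resampling large genomic blocks, then compare the roadside and heathland values.

You can read a clear difference as a biological difference among these populations, although two sites per habitat give limited grounds for generalizing about roadsides. Absolute values may run somewhat low, because very divergent sequence maps poorly at any depth, so lead with the comparison.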